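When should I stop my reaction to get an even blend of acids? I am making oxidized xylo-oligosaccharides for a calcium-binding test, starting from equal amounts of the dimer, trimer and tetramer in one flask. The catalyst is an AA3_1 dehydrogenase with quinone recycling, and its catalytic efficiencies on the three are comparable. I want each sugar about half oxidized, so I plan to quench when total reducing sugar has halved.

Comparable efficiencies on individual sugars do not ensure equal conversion in a shared flask. Your halfway product could be rich in longer acids, though the evidence is too limited to predict that. Run a small pilot under your exact preparative conditions and quantify all three sugars and their acids chromatographically at several intermediate times. For each length, plot acid/(acid + sugar), checking that the sum stays constant. If the curves reach 0.5 together, quench then. If they do not, no stopping time will work, so half-oxidize each sugar separately and combine them afterward.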